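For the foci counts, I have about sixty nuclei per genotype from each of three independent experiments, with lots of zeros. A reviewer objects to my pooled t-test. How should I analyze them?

Use a negative binomial mixed model, because the reviewer is right that nuclei from one experiment aren't independent replicates. It handles skewed counts and often accounts for the zeros too.

In R's glmmTMB, with one row per nucleus, fit foci ~ genotype + experiment + (1 | experiment:genotype), with family = nbinom2 and experiment as a factor. The random term represents each sample, which prevents the pseudoreplication. Report the fold change and its 95% confidence interval. Check the fit with DHARMa, adding zero inflation only if you have more zeros than it predicts.

With three experiments, the model's default p-values can be optimistic, so also calculate each genotype's mean per experiment and run a paired t-test on those, logged if all are positive. For more than two genotypes, use ANOVA with experiment as a block, followed by Dunnett's comparisons against the control. This simpler analysis is defensible by itself, and I'd rely on it if the model won't converge or the two disagree.

If having any foci is the biological question, analyze the fraction of positive nuclei per experiment too. Avoid a pooled Mann-Whitney test, which has the same independence problem.

In the figure, show individual nuclei colored by experiment, with the three means overlaid. Should you need more precision, additional experiments will usually help more than additional nuclei.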